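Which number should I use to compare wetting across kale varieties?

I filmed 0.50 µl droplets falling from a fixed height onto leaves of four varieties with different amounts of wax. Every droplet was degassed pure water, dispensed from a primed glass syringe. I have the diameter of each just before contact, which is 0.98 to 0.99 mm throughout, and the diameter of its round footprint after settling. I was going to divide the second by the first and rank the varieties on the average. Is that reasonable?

Best answer: That ratio is the usual spreading factor, β = D/D₀, and its weak point is that it treats everything inside the falling droplet's outline as liquid. Pipetted surfactant solutions can carry bubbles, apparently more often when concentrated. Air enlarges D₀, so a liquid can wet more leaf and still score lower. In that situation you would rank by wetted area at equal liquid volume and calculate any reference diameter from the volume.

Your droplets, though, are degassed water with no surfactant to stabilise bubbles, and your measurements confirm that they are all liquid. A sphere of 0.50 µl has a diameter of (6V/π)^(1/3) = 0.985 mm, which is just what your camera sees.

So go ahead as planned. Read the footprints at the same time after impact, divide each by its own pre-impact diameter, and average the ratios for each leaf. Then report the mean for each variety with the variation between leaves. The variety with the highest β is the one on which water spreads furthest under your conditions.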